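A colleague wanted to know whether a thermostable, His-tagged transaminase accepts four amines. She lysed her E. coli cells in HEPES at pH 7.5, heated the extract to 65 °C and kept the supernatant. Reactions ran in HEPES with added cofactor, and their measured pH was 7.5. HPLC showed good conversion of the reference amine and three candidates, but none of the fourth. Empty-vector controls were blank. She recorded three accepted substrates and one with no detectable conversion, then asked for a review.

Her conclusion stands. A negative result deserves suspicion when enzyme is heat-enriched near neutrality and then assayed in acid, where much of it may precipitate. That concern rests on one reductase and can be checked by spinning an incubated reaction and running both fractions on a gel. It is avoided by unheated metal-affinity purification, elution at pH 7.4 and acidification at assembly. Her enzyme, however, remained at pH 7.5, and the reference amine confirms that it worked. She should keep the heat step and report the fourth amine as unconverted under these conditions.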